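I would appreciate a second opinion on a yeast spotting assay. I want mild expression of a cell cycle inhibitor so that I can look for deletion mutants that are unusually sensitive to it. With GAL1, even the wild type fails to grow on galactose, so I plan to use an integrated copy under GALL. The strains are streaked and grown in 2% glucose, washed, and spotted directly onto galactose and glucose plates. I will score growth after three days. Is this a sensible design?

Yes, go ahead with GALL. The concern with this promoter arises when cells wait in raffinose before induction. There the off state rests on Gal80, and GALL leaks more than full-length GAL1, probably because it has lost one of two adjacent Gal4 sites. Your cells stay in glucose until they are washed and plated, so Mig1 supplies additional repression throughout the period when you need the inhibitor off. Low induced output is also exactly what your assay requires.

Verify a single integration in each strain, and harvest the cultures in log phase, before they exhaust their glucose. Wash them, match their densities and spot tenfold serial dilutions on both kinds of plate. Include an empty-vector version of every mutant, so that poor growth on galactose itself is not mistaken for sensitivity to the inhibitor.

Cells leaving glucose induce with a lag, but this matters little over three days. Score each mutant against its own empty-vector control, compare that difference with the wild type's, and confirm hits with independent transformants.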